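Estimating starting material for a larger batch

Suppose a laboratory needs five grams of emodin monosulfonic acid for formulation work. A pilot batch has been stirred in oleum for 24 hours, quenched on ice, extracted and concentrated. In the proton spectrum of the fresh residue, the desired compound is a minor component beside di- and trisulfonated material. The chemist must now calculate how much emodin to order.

An order based on that spectrum would be far too large. Sulfonation is reversible, and both higher products are precursors of the target. Stir the entire unneutralized residue in acetonitrile/hexane at room temperature, following every phase by NMR with an internal standard. Within roughly three hours the mixture converges on a single monosulfonic acid, leaving no lasting disulfonated fraction to budget for. Only then purify and weigh it. The moles of emodin required equal the target moles divided by this fractional yield. For other substrates, such convergence is unproven and must be checked.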